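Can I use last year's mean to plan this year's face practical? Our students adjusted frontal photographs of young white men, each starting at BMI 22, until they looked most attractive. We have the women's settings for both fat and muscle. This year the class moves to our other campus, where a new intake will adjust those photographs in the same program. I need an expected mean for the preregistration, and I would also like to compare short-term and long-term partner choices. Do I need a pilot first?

Last year's mean is a sensible prediction, and you can go ahead without a calibration pilot.

Borrowing an optimum goes wrong when the stimulus format changes. Men's faces shown as 3D models in front and half-profile views tend to be set roughly one and a half BMI units heavier than frontal photographs, enough to erase an apparent preference for slimming from 22. Your new students will see the same photographs in the same program, so there is no format offset to add or measure. Changing to a comparable group of raters usually moves the mean very little.

1. Register last year's fat and muscle means as your predictions, with their uncertainty.

2. Keep the two sliders separate, since BMI conflates the components. If you ever need to regenerate them, rank faces on each component while controlling for age, height and the other component, then average about ten faces at each extreme. Use new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). Fifteen steps over ±4 units are workable, but retain your existing range for this comparison.

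3. Randomize trial order, average each woman's settings within each condition, and test those means against 22.

4. Subtract each woman's long-term setting from her short-term setting, separately for fat and muscle. A reasonable expectation is around half a unit more muscle for short-term partners, with little change in fat.

5. Plot the individual trials. If a mean lies near the slider's midpoint, check that responses cluster there and that students can see the transform, because careless clicking also averages to the middle.

Describe the result as a preference measured in frontal photographs, and compare the two years directly.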